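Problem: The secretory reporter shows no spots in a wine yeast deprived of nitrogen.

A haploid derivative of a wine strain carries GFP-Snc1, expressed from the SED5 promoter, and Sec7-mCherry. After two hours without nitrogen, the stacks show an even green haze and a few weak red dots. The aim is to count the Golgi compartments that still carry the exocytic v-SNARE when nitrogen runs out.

Likely cause: The haze may be peculiar to Snc1. During acetate starvation, weakly expressed GFP-Snc1 turns diffuse in nearly every cell, while its paralog Snc2 stays bright on the trans-Golgi network (TGN). That behavior is established for only one background and medium, so test it in yours.

Remedy: Integrate a single N-terminal GFP at SNC2 under the SED5 promoter. Image both strains side by side, first growing and then early and late after nitrogen removal. Do not count on tandem GFP, which fails to rescue Snc1 in acetate.

Mark the TGN with Drs2 carrying three C-terminal mCherry copies. Drs2 spans the membrane, whereas starvation can lower Golgi PI4P and release peripheral proteins. Sec7 is peripheral, so validate it against an integral marker before trusting it.

Count the cells with foci in each channel, and only then measure overlap. If Snc2 labels Drs2 foci while Snc1 stays diffuse, use Snc2 for your compartment counts. The haze alone shows neither that the compartments are gone nor that Snc1 is inactive.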